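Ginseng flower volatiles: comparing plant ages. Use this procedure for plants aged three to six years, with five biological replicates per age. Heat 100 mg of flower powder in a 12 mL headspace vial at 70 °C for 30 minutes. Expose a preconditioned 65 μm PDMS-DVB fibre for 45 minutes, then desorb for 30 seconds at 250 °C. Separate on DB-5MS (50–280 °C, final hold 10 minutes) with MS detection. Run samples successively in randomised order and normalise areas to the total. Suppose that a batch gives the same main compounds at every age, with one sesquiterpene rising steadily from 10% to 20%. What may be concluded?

Let's ask what else could draw this rising line. We have no blanks listed, and 30 seconds is a short desorption, so some sesquiterpene could stay on the fibre and appear in the next run. But our order is randomised, so that residue lands on all ages and tends to blur their differences. Even 5% carryover between a 20% sample and a 10% sample shifts the share by only about half a percentage point, and we have ten points to explain. Laboratory air and fibre bleed would likewise ignore plant age, and mostly give solvents and siloxanes with quite different spectra. A blank would confirm this, but contamination is a poor explanation for our trend.

Next, we have divided by the total. The share could double because this compound rises or because others fall, and the fibre favours some compounds over others. That limits our wording, though identical extraction keeps the comparison fair.

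So we may conclude that the main volatiles are the same from three to six years, while their proportions change, with this sesquiterpene doubling its share of the extracted headspace signal. It is a candidate age marker in this material. To claim twice as much per gram of flower, we would need calibration with an internal standard.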